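Can a molecule pass an identity check and still be the wrong molecule? When chemists measure a minor form of the toxin microcystin, isomers can match its mass, retention time and usual fragments. The result reads high unless they monitor fragments that distinguish them.

In beer from infected barley, a marker weighs exactly what a familiar plant compound weighs. Spike in the authentic compound, though, and you get two peaks, because the marker is an isomer.

Agreement on a shared property cannot separate those who share it.

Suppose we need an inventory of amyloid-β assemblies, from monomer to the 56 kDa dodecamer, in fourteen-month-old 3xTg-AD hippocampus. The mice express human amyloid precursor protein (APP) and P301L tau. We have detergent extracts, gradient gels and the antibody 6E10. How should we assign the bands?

Gel position is our mass, and antibody binding is our fragment check. Both may be shared. Mice with mutant human tau and no human APP can show a 6E10 band near 55 kDa, conceivably tau itself, although that is unconfirmed. Our dodecamer count could be inflated by the entire band.

Spiking won't resolve sizes this close, so we need tissue that cannot contain human amyloid-β but does contain the suspect. Load a matched tau-only transgenic alongside APP-only, wild-type and synthetic peptide lanes. Verify that its human tau at least equals your samples'. Any band it shares with them stays off the inventory until independently identified.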